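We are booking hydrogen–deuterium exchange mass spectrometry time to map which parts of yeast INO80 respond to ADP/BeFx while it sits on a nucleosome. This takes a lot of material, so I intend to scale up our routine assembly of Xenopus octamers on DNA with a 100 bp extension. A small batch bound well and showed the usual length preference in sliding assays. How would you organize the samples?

Settle the histone source before you scale up. Your difference map could be misleadingly quiet, because the yeast enzyme shows little structural response to the analog on Xenopus nucleosomes. It also moves them roughly fiftyfold more slowly. Good binding and a normal length preference rule out neither problem.

First, make octamers from yeast H2A, H2B and H3 with Xenopus H4. You need both the yeast dimer and yeast H3, as their benefits multiply. Yeast H4 is difficult to make at your scale and matters little for INO80.

Next, test a small batch against your routine substrate on the same DNA. Use 10 nM nucleosomes and 40 nM enzyme, and hold both reactions at 10°C, since the faster one can finish within seconds at 30°C.

Finally, spend your instrument time on the matched complex, with and without analog, watching peptides from the ATPase lobes and Arp8 module. Mobility of that module is only inferred from weak cryo-EM density, so treat it as a hypothesis. If you also run frog samples, confine any negative result to that substrate.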